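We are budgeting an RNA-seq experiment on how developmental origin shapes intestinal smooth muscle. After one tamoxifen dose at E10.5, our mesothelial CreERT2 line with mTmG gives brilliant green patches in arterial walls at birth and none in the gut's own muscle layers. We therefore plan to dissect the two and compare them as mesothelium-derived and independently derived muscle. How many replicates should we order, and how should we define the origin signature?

First retest the unlabeled muscle with another reporter, because your groups depend on that absence. Following one pulse, Rosa26 reporters can differ more than tenfold in recombination, and brilliant arteries do not rule out missed descendants elsewhere. Cross driver heterozygotes to R26R-EYFP/mTmG mice. Within several litters, compare labeled cells as a fraction of live cells, since the better reporter for your driver is unknown. Search thick, anti-GFP-stained gut sections using the more efficient one. Confirmed, tamoxifen-dependent muscle labeling would overturn your grouping. Until then, name samples by anatomy and postpone the origin signature.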